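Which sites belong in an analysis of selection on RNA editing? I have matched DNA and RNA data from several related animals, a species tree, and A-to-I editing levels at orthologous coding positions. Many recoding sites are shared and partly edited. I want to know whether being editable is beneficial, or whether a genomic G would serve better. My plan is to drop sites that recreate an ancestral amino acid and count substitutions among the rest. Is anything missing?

Best answer: Keep those sites. Restoration shows that G was once tolerated, which both adaptation and compensation predict. The remaining sites may also prefer G today. Ask instead how many substitutions should have happened if editability were worthless.

For each ancestor-to-descendant path, ignore the tested descendant when calling editing or filtering alignments, since substitution erases editing. Require editing in two other species, at least one descended from that ancestor, and average their levels.

Count nonsynonymous and synonymous sites above 10% editing (N, S) and below 5% (Nw, Sw). If weak sites prefer A and stronger unwanted editing is purged at least as efficiently, at most NA = S × Nw/Sw strong sites prefer A. Expect at least NA × RN + (N − NA) × RS substitutions, where RN and RS are background nonsynonymous and synonymous A-to-G rates.

Simulate that total with sampling error in rates and counts. Significantly fewer observed substitutions supports adaptation collectively. Labs' cephalopod results conflict for unknown reasons, so separately vary your species set and ancestral editing rule.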